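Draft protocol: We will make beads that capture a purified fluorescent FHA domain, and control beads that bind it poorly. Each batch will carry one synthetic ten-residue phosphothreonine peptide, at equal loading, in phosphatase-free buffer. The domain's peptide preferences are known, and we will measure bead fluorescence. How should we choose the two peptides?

Comments: Choosing a partner by its short motif can fail when the rest of the molecule, or its availability, also counts. In bacteria, these influences probably explain why motif swaps can leave an FHA sensor on its original protein. They require something beyond the peptide to touch, or an unequal supply of sites. Your beads offer neither, so the known peptide preferences are the right guide.

1. Take a preferred peptide for the capture beads.
2. For the control, keep the phosphothreonine and change the selectivity positions, especially the third residue after it, to disfavoured residues.
3. Incubate both batches with the same domain concentration, wash them alike and compare fluorescence.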